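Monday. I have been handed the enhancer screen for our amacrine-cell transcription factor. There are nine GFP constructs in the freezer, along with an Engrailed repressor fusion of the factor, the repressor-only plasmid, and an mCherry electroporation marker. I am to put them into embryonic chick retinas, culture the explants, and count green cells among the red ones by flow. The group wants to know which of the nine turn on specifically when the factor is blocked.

Ordinarily I would accept any significant gain over repressor alone, but a fusion can raise unrelated reporters too, perhaps two- to fourfold. I cannot assume that thinly supported range fits ours, and enhancerless GFP could stay blank regardless. So I need a tenth construct: the same backbone carrying a countably active enhancer from a retinal cell type our factor does not control. It gets both effectors. I will divide every candidate's fold change by that construct's, and keep significant risers only when the quotient clearly tops 1 in both independent runs. Anything merely keeping pace stays unresolved.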